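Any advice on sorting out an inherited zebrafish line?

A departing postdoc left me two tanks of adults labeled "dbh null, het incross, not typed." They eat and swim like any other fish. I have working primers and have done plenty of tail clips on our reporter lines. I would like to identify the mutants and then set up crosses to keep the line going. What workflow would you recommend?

Make your tricaine half strength, 0.08 mg/ml, for every fish in both tanks. The 0.16 mg/ml you probably use on reporter lines often kills adult dbh homozygotes, while the weaker bath lets them survive.

Don't start as usual and see how it goes. The mutants grow up looking normal, and there is about a 42% chance that your first three fish include none. By the time something goes wrong, you have probably lost one you wanted.

Here is the workflow:

1. Add 2 ml of buffered 4 mg/ml stock to 98 ml of system water, scaling up as needed. Have recovery tanks ready.
2. Put in just one fish and be patient. Let these animals teach you the timing.
3. Cut as soon as it tips over and ignores a soft tail pinch, provided its gill covers are beating regularly.
4. If it won't go under, let it recover with its fin intact and ask your vet about another approach. Don't top up the dish, because nobody has established that doses in between are safe.
5. After clipping, put it straight into fresh system water. Pipette water gently over the gills if its breathing stumbles.
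6. Stay until it swims normally. Look again before going home and the next morning.
7. Run your PCR on any dead fish too, and compare losses and recovery times by genotype. From N fish, expect N/4 homozygotes with a standard deviation of √(3N/16). If the dead are mostly mutants, suspect the procedure.

That last step matters because the advice comes from one lab's everyday experience, without published death counts or exposure times.

For the crosses, rely on heterozygotes. Homozygous adults sometimes die while mating or shortly afterward. The females are fertile if you need them, but keep spares, handle them little and check on them after spawning.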